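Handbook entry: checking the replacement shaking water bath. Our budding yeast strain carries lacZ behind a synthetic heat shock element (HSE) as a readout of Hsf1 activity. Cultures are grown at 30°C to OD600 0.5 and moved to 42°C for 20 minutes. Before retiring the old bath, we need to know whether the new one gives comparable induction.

Relying on one heat-validated reporter is customary, but can miss other stresses. HSE-lacZ may catch peroxide and overlook glucose starvation, while tagged Hsp26 and Btn2 do the opposite. Such work needs both types, qualified per stress, without requiring agreement. This check involves only heat in exponential cells, so lacZ suffices.

1. Split one culture between both baths and 30°C, so densities match.
2. Divide heated by unheated β-galactosidase activity per milligram of protein, to account for background.
3. Repeat before comparing baths, because reporter performance varies between labs and needs checking here.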